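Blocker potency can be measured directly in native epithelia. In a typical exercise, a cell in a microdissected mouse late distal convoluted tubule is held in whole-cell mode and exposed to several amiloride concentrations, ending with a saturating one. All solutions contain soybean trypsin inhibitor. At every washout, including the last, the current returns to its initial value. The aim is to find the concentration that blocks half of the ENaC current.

Use the steady current at each concentration. Subtract the fully blocked current, divide by the initial amiloride-sensitive current, and fit an inhibition curve to obtain the half-blocking concentration.

Steady readings become misleading when trypsin is used to activate ENaC in tubules, because that response peaks and then wanes. Spontaneous run-up in the late connecting tubule and early collecting duct also distorts ratios. Those conditions call for a fixed reading time and subtraction of matched mock values. Here no protease is applied, and every washout recovers the same baseline, so ordinary normalization is sound.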